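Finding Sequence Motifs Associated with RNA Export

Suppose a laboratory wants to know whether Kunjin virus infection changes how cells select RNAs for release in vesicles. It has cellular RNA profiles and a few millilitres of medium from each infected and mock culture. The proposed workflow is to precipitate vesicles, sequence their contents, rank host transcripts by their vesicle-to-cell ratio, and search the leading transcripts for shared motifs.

A motif found this way could be credited to vesicle sorting when it really reflects association with virions. Both particles precipitate, and only infected samples contain both. Deleting viral reads neither restores depth nor reveals which host reads came with the virus.

The remedy exploits the greater heat tolerance of vesicles. Process infected and mock media alike:

1. Clarify at 5,000 × g for 1 hour at 4°C.
2. Introduce RNase A at 1 U/mL, omitting detergent, and only then heat to 56°C for 1 hour.
3. Remove denatured protein at 3,000 × g for 15 minutes at 4°C.
4. Precipitate the supernatant and dissolve the drained pellet in strong denaturant.

Both parts of step 2 matter. The enzyme cannot enter intact virions, while heat by itself leaves residual viral RNA.

Support for the procedure is narrow, so confirm beforehand that treatment turns pellets negative by plaque assay and viral RT-PCR. Selective cargo loss would also distort the ranking, so compare several host RNAs in treated and untreated mock preparations.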